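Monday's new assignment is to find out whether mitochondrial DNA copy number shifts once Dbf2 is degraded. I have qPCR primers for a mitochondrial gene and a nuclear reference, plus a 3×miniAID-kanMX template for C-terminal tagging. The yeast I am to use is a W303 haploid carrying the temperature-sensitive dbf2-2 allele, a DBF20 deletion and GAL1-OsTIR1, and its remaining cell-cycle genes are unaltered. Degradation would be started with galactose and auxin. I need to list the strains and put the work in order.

Put CDC14-TAB6-1 in first, and tag second. Going straight to the tag would waste my week, because W303 dbf2-2 dbf20Δ cells cannot survive C-terminal miniAID, whether single or triple, even with degradation switched off. Their main defect is poor release of Cdc14 phosphatase from the nucleolus. The dominant TAB6-1 allele slackens its tether and gives back efficient growth, while galactose with auxin still stops the triple-tagged strain multiplying.

After tagging, I select on G418 at 25°C and sequence dbf2-2 and CDC14. Spot tests follow at 30°C, using glucose and 2% raffinose/1% galactose, each with or without 0.1–0.25 mM indoleacetic acid. A good clone fails on galactose plus auxin alone among these, while its untagged parent grows.

That parent is also my qPCR control, since every comparison needs the same deregulated Cdc14. I cannot assume a fixed nuclear DNA content, as induced cells can leave mitosis and rebud, so I will save samples for flow cytometry. Harvesting waits until a western shows depletion. Today I will request the TAB6-1 allele.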